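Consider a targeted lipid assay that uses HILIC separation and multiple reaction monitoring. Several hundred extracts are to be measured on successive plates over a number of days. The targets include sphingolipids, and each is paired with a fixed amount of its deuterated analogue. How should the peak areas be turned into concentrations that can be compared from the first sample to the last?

Each injection yields an analyte area and an internal-standard area. In the linear range, with a negligible intercept, their ratio is R = m(t) × C, where C is concentration and m(t) is the slope applying to that injection.

Dividing by an opening slope m(0) therefore reports C × m(t)/m(0). This is correct while the slope holds, as it generally does. In large batches, however, it can drift despite the deuterated analogue, most often for sphingolipids. A pooled slope merely substitutes another constant denominator, so the trend survives.

To bring the error factor near one, the denominator must follow m(t). Hence include at least one curve per 96-well plate, evenly spaced, and calculate C = R/m(nearest), choosing by injection order.

This requires samples and calibrators to shift together. A pooled quality control has fixed C, so its ratio tracks the samples' slope, and six spread through each plate test the requirement. When slopes alone move, examine the calibrators. When both stay within replicate scatter, keep one curve. When both move together, divide by the nearest slope.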